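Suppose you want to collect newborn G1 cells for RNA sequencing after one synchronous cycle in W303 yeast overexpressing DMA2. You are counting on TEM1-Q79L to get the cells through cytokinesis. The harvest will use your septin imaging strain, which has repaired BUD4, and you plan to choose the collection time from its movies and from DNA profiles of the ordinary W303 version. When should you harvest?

**Can those profiles set the time?**

No. TEM1-Q79L fully restores division by cytometry with W303's native bud4 truncation, but not with repaired BUD4.

**Wouldn't movies or growth reveal the difference?**

Septins clear and cultures grow with either allele, so both would look reassuring while your supposed newborn sample contained undivided or attached cells.

**What should decide the harvest?**

Run synchronized cytometry on the filmed strain, beside wild-type and DMA2-only controls with repaired BUD4. Expect incomplete rescue, and plan to isolate whatever G1 cells appear instead of sequencing the whole culture as newborns.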